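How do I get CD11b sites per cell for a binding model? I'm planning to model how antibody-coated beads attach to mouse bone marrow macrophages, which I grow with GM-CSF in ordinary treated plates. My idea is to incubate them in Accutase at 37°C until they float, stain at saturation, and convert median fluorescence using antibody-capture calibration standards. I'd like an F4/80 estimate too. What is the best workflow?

Change the harvest first. Warm, prolonged Accutase shifts CD11b intensity somewhat on these cells, and calibration would carry that shift into your model.

Digest for 10 minutes entirely at room temperature, then gently scrape off the remainder. Harvest parallel wells with EDTA for 15 minutes on ice and scrape those too. Compare both markers within matched live-cell gates. Expect CD11b to be comparable and F4/80 to differ moderately, with neither harvest necessarily right.

Then convert background-corrected medians using your calibration curve. Use the room-temperature CD11b estimate, and run the model with both F4/80 values.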